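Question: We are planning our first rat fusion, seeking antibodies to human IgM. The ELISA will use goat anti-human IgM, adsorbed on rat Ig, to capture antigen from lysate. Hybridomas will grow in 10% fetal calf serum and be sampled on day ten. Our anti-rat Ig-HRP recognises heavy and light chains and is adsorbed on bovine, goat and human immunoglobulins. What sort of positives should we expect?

Best answer: People often worry about calf immunoglobulin in the medium, but your conjugate is adsorbed against that.

The less obvious feature is that both your antigen and some of your test antibodies are versions of the same protein. A serum raised against one version commonly recognises others. Passing it over pooled material removes that activity only if the pool contains enough of the right protein.

Pooled rat Ig is mainly IgG, so your coat may remain able to bind rat IgM, which your conjugate would detect through its light chains. You could get real binders mixed with every IgM-producing well, and overrate the fusion.

With mouse hybridomas, anti-human IgM serum can do just this after adsorption on mouse Ig, so a strong signal may identify nothing more than an IgM secretor. Conserved μ epitopes are the probable reason. The evidence is thin, and for rats this is an extrapolation. Test irrelevant rat IgM and IgG at supernatant-like levels, omitting lysate and coat in turn. IgM that scores without lysate, but only with the coat, would settle it.

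Add a parallel detector that leaves IgM unseen. For mouse screens that is protein G-HRP, with a F(ab')2 coat to stop it binding the goat antibody. Protein G binds some rat subclasses weakly, so I would try an Fcγ-specific anti-rat conjugate, which should give background with the irrelevant IgM. Keep your broad conjugate too, isotype the positives, and test any IgMs on directly coated antigen before counting them.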